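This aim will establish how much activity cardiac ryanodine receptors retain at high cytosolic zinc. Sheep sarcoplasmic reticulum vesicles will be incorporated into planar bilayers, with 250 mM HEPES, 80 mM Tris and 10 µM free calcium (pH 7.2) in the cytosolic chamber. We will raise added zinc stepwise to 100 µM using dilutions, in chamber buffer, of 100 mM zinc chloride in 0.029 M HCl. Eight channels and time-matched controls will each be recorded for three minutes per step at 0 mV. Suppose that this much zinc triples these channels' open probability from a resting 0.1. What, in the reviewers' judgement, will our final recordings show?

My first thought is about the acid in the zinc stock, because ryanodine receptors are inhibited by low cytosolic pH, which could hide an activation. Going from 100 mM to 100 µM is a thousandfold dilution, so the chamber receives 29 µM HCl in total, whatever intermediate dilutions are used. With 250 mM HEPES and 80 mM Tris at pH 7.2, I estimate a buffer capacity of roughly 0.1 M per pH unit. That gives a shift of about 0.0003 units, and even allowing for protons released as zinc binds buffer, it stays within a few thousandths. I would need something like a tenth of a unit to matter for gating, so I can dismiss the acid. The accompanying chloride, about 0.23 mM, is also negligible.

Next I wonder whether the channels see all the zinc. Tris binds it weakly, so free zinc will be somewhat below the nominal value, but no strong chelator is listed that would remove it or release calcium in exchange. The supposed tripling already refers to this much zinc in these conditions, so binding affects only how I label the concentration, which should be as added zinc.

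I also consider drift over successive three-minute steps. Rundown would have to remove about two thirds of the activity to erase the effect, and the time-matched controls would plainly reveal that. I see no particular reason to expect it here.

I therefore expect the final recordings to show an open probability of about 0.3 at 100 µM added zinc, with scatter among the eight channels, while the controls stay near 0.1. The channels will retain their activity and reach roughly 300% of the resting level, and reviewers can reasonably attribute that increase to zinc.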